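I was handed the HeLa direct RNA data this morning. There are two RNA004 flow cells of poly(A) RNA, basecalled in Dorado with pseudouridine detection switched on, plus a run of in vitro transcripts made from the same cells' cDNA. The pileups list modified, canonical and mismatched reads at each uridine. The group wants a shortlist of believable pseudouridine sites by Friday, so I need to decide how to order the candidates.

My instinct is to demand U-to-C miscalls, but RNA004 often barely shows them, even at fully modified sites. I would lose real ones. Nor will I count Cs as modified, since they could be variants or mismapping.

I'll divide modified reads by valid reads (reference-matching, classified modified or canonical), then subtract the in vitro false-positive rate for the same centred 9-mer. Sites with at least 20 valid reads and reaching 20% get ranked. Only independently supported ones earn high confidence. Labs report mixed results, so I'll check key sites against modified and unmodified oligonucleotides.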